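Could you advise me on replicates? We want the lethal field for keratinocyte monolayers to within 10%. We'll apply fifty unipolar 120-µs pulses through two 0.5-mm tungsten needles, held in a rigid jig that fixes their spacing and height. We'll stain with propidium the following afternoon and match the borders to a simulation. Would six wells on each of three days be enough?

Electrode placement is the usual concern about scatter, but your jig takes care of that. I'd look instead at the unsampled day after treatment, because recovery can hide part of an effect in every replicate. During simulated digestion, a drug's aqueous concentration can crash and then rebound, and no number of final samples will reveal the trough.

Your lesion could recover too. Carcinoma lesions can get smaller overnight, probably as dead cells detach and neighbours advance, and losing a fifth of the radius inflates the threshold by about a quarter. That would exceed your tolerance. Reports conflict, so treat it as a possibility to check in keratinocytes.

Spend your first wells on staining at 2, 4, 8 and 24 hours. Choose the time of the largest lesion after resealing, likely 2–4 hours. Your pulses are also long enough to cause field-distorting cathode bubbles, so run this pilot with a 1.2-mm cathode, watch for gas, and measure at the thin anode. Then set your replicate number from the scatter under those conditions.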